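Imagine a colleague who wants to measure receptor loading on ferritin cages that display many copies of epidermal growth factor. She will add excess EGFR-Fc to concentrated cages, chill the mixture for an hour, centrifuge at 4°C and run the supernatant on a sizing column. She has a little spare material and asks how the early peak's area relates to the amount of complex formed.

Peak area reflects complex formed minus complex pelleted and other losses. Concentrated multivalent mixtures can precipitate reversibly when cold, so she cannot assume that the pelleted share is zero.

To find out, she should chill an aliquot beside each protein alone for an hour, then warm them undiluted. Precipitation of either protein alone calls for changing its buffer or concentration. Persistent cloudiness suggests trying dilution or more receptor. If nothing clouds, she can load normally. If warming clears the mixture, she should redissolve the batch's cold pellet and chromatograph it, both at room temperature.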